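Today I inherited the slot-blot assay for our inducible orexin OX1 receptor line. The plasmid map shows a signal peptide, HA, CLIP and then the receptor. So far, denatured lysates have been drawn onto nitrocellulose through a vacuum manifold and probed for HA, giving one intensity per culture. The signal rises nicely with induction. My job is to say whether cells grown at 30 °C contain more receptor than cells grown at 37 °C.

Each slot's intensity comes from all the receptor forms piled together, weighted by how well the antibody binds each. I expect some immature protein and probably much more mature, N-glycosylated protein. With these tags, anti-HA can be blind to the mature form even when it is denatured. If cooling changes processing, I could mistake that for a change in yield, and a slot would give me no warning.

So I need size separation and, above all, an anti-SNAP antiserum that recognizes CLIP.

First, I'll grow parental, uninduced and induced cultures at both temperatures. Additional dishes will get about 6 µM tunicamycin from the start of induction until harvest.

Next, I'll extract with 1% Triton X-100, 0.5% deoxycholate and protease inhibitors. The cleared lysates go into reducing sample buffer at 60–65 °C, with no boiling, and onto twin 4–12% Bis-Tris gels, one for each antibody. This line has no SNAP-tagged partner to contribute overlapping bands.

I'll label the bands using the anti-SNAP/CLIP membrane, since I have to see the mature form to watch it vanish. Anything present in parental cells is excluded. The slow band that tunicamycin exchanges for a faster one is mature receptor.

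Then I'll subtract background and work out (mature + immature) / loading signal. That answers the temperature question. I'll also take mature / (mature + immature) to learn whether cooling alters processing.

For an independent check, I'll label intact cells with a cell-impermeant CLIP substrate, remembering that this counts only surface receptor. A strong signal there, with only the fast band on my HA membrane, would point to the antibody.

Can I rescue the old slots? Only if both antibodies give the same pattern. They might, since evidence for this failure is slim and may not extend to our receptor or HA clone. If they differ, I have no correction factor and will remeasure.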